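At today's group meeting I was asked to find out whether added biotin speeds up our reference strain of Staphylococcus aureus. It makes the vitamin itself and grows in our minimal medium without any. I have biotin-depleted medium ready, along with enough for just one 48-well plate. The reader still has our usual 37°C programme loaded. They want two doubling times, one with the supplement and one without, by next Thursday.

I must change the reader to 30°C first. Whether biotin helps a cell that makes it depends on temperature, and at the 37°C optimum the advantage can disappear entirely. I will give washed, heavily diluted cells either no biotin or 4 nM, allow about 40 hours, and calculate ln2 divided by the exponential slope of ln(blank-corrected OD) against time. Findings vary among labs, so I need to check this in our strain. If the values match, I will request a run at another temperature before ruling out a benefit.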